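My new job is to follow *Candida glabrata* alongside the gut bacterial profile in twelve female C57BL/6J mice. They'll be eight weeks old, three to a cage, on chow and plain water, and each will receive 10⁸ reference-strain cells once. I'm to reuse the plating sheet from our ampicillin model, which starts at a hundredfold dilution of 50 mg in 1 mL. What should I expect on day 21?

That sheet was built for a system with the competition knocked back, and I'm carrying it into one where the competition is intact. When residents already hold the food and space, an arriving population tends to be small, if it lasts at all. An assay scaled to the easier setting then reads small as absent.

The residents here are the very bacteria I want to profile. I can't deduce how much yeast they'll allow, but the known figure is roughly 10³ CFU/g of cecum at three weeks. Plating 0.1 mL of our first dilution would give one colony per twenty plates. I'd call that failure, reach for ampicillin and spoil the profiles.

I can't count on carriage, either. The figure comes from a single facility, and in other labs comparable doses can vanish within 2–6 days. Nobody knows why.

So I expect either low carriage or clearance, and need to tell them apart. I'll first run a plain-water pilot over several cages, with saline controls housed apart, taking stool on days 1, 3, 7, 10, 14, 17 and 21 and the cecum at the end. Undiluted plates should give about five colonies at 10³ CFU/g, so I'll spread several per sample. Early positives may just be inoculum passing through. I'll proceed if most mice level off and remain positive on day 21, with clean controls.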